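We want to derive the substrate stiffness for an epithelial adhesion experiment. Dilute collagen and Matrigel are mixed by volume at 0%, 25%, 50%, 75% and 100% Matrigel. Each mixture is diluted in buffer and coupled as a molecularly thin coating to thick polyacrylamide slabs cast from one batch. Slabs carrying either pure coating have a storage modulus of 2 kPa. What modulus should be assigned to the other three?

The usual approach assigns matching endpoint values to every mixture, which fails when the mixed proteins themselves bear the load. In such gels, dilution and lost fibril connections can soften blends containing 50–75% Matrigel.

Here, polyacrylamide bears the load. Shear displacement across the slab equals stress times thickness divided by modulus, and a molecular coating adds negligible displacement. Changing the Matrigel fraction, f, leaves the slab's polymer concentration and crosslinking untouched. It follows that G′(f) ≈ G′(slab) = 2 kPa. Assign 2 kPa to all five substrates and compare adhesion as planned.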